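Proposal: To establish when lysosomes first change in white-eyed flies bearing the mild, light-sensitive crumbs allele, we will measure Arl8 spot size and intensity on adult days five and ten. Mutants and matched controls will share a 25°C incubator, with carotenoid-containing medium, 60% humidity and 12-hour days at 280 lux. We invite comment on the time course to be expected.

Review: This aim treats onset as a matter of age, although the change depends on exposure. A defect that surfaces under heavy use may surface late, or never, under sparing use. These photoreceptors need light to show theirs, probably because it raises the traffic of rhodopsin to lysosomes. Although the threshold has not been established, I would expect overlapping genotypes at 280 lux, inviting the mistaken claim that nothing changes in the first ten days.

Please specify 2,100–2,500 lux at vial level, retaining 12 dark hours nightly. Under that regime this mutant has larger, brighter Arl8 compartments at both ages, and its retina remains intact. Collect about six hours after lights-on, and include phalloidin to document the rhabdomeres. Accept a run only if controls show their normal Arl8 rows, which themselves appear reliably only with bright days.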